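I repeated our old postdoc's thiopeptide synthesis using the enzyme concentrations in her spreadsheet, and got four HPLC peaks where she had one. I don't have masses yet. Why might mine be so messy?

My best bet is incomplete modification because you have less active enzyme than she did. Stocks lose activity in storage and fresh preps vary, so matching her concentrations may leave you with intermediates.

Run small reactions with fresh ATP and other cofactors, tripling each enzyme in turn, and sample early, at her endpoint and overnight. Include your original conditions for comparison. If the peaks converge on hers, you've found the limitation and can use more of that component or remake it. If there's a tRNA-dependent step, replace the tRNA too.

Look in her notebook for the order of additions, which spreadsheets often omit. Depending on the pathway, ring closure may compete with dehydration, so the macrocyclase's timing can leave too many or too few dehydrations. If you added enzymes in stages, include a reaction with everything present from the start.

The next possibility is that the peaks came in with your reagents. Inject precursor alone and a reaction without precursor. Several peaks in the first call for repurification or reduction of disulfides, while peaks in the second are background, such as flavin. Also check that her trace shows crude material at the same wavelength.

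Collect and freeze all four peaks for LC-MS. Relative to the expected product, an extra 18 Da suggests missed dehydration, 2 Da missed oxidation, and 20 Da a missing azole. A product 18 Da light suggests one dehydration too many. Much heavier species probably still carry the leader. If nothing improves, remake the enzyme those masses implicate and compare it with any surviving aliquot of hers.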